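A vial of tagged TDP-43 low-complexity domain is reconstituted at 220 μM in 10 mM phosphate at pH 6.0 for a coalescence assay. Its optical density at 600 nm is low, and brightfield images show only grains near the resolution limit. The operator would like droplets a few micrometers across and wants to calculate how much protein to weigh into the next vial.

The telling detail is that concentrated, sticky protein went straight from powder into buffer, where droplet growth can stall. Mass balance fixes only the equilibrium volume fraction, φ. Droplets of radius r have a number density proportional to φ/r³, and each scatters as r⁶ when much smaller than the wavelength. Turbidity therefore scales as φr³, so doubling φ while halving r quarters it.

Low turbidity can thus occur far above saturation, and dilution can increase both size and cloudiness. Weigh out less, aiming for 40 μM. That figure has thin support, so confirm fusion by imaging.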